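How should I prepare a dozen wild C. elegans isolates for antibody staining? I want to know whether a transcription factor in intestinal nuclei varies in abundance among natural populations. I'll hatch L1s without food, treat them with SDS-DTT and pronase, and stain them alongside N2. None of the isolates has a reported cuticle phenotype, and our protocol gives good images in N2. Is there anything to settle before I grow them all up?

Pilot every isolate, and stop each digestion according to what you see in that tube. The N2 time may not transfer. Anecdotally, strains with no known cuticle defect need anywhere from about 7 to 30 minutes, for unknown reasons. An isolate that lets in less antibody could look as though it has less protein.

1. Prepare duplicate pellets of starved L1s from each isolate, matched for age and size, at 40 µL compacted or less. There is an informal impression that bigger pellets digest faster, so include a larger pellet of one strain and standardize size tightly if it matters.
2. Give 2 minutes of SDS-DTT, then digest in 15 mg/mL pronase E at room temperature, shearing through a 25-gauge needle.
3. Starting before 7 minutes, examine a 1–2 µL drop under a dissecting microscope every few minutes. Be ready to continue to about 30.
4. When worm fragments and single cells begin to increase, add 900 µL of egg buffer or L15-FBS per 100 µL of pronase. Single cells look like dust at 100x.
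5. Run this pilot on two days with the same reagents and shearing, scoring times blind to strain.
6. Confirm that a control antibody stains internal cells in every isolate and that your cells remain. Heads and tails occasionally lose some.
7. Subtract background and divide each intestinal signal by that of a neighboring reference nucleus. This may or may not cancel digestion differences, so check that the ratio holds across shorter and longer digestions of one strain.

Outright failure after half an hour is known from just one strain. Watching tubes gives stainable larvae at little cost, though it hasn't been shown to beat a timer. If your pilot times all agree, use one time with spot checks. If they differ between isolates or duplicates, watch every tube in the real experiment.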